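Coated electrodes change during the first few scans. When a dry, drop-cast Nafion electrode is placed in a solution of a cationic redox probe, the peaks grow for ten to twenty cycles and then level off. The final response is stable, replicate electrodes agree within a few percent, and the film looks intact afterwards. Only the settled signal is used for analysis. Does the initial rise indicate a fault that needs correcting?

No, this is normal for Nafion and needs no correction. The dry film takes up water, and its sulfonate groups exchange their original counterions for your cationic probe. The probe accumulates near the electrode, so the peaks grow until the film reaches equilibrium with the solution. A stable plateau, replicates within a few percent and an intact coating are what you would expect from a good electrode.

Treat those cycles as conditioning and write a stopping rule into the method, such as less than 1 to 2% change in peak current over three successive scans. Keep the electrolyte and scan rate the same for standards and samples. If you want to save instrument time, soak the electrodes in the probe solution beforehand and confirm the plateau with a few scans.

Dilute solutions can take longer to settle, and Nafion releases many cationic probes slowly, so run calibrations from low to high concentration when reusing an electrode. Otherwise, carry on using the settled signal.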